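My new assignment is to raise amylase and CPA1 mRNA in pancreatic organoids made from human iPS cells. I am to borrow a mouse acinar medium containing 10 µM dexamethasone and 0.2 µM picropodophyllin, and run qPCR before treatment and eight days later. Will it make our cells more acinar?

I shouldn't assume longer exposure helps. Expanded adult mouse acinar organoids show strong late enzyme mRNA induction when both drugs stop on day 4, and miss it when dosing continues. For iPS derivatives, that needs checking.

I'll divide independent batches among no drugs, four days of drugs and eight days of drugs, keeping vehicle, feeds and other supplements identical. Day 8 amylase and CPA1 will decide. Continuous dosing stays if it beats the untreated wells and at least ties the short course. If stopping early comes out ahead, that becomes my protocol.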